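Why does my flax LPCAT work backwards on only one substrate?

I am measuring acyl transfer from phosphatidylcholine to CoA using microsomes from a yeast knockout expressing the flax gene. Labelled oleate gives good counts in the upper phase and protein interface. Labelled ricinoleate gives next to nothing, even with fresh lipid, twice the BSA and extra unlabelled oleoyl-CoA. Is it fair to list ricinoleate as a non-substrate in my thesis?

Best answer: Not until you have counted the lower phase. Your enzyme may be making ricinoleoyl-CoA briskly while the host's thioesterases destroy it. They attack it about five times faster than oleoyl-CoA, and neither extra BSA nor unlabelled acyl-CoA offers it much shelter. The label then partitions into chloroform as ricinoleic acid.

Run that phase on a TLC plate and count the free fatty acid bands. Keep measuring acyl-CoA in the chloroform-washed upper phase plus interface. Then work out each substrate separately:

nmol transferred = (free acid dpm + acyl-CoA dpm − both counts from empty-vector microsomes) / dpm per nmol.

Your examiner will ask whether a phospholipase made the free acid. Answer that with a tube containing enough dithionitrobenzoic acid to exceed all free thiols. It removes CoA, so genuine transfer should almost vanish. Leaving out CoA only cuts release by about half, since thioesterases regenerate it from your oleoyl-CoA.

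The ricinoleoyl-CoA intermediate remains an inference, so support it by showing that empty-vector microsomes hydrolyse that ester at your BSA concentration.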